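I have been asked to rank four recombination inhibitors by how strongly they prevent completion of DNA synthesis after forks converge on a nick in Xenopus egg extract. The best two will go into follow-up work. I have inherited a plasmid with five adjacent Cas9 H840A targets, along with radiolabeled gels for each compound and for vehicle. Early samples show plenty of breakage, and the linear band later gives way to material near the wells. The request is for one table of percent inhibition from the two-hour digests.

I should rebuild this assay around enzyme-free, repressor-protected nicks before ranking anything. Five adjacent Cas9 targets break forks efficiently but can hold synthesis at the no-repair level, probably because Cas9 remains bound. If vehicle already sits there, a potent inhibitor will look inert. Linear DNA can move toward the wells without synthesis being finished, so that shift is no reassurance.

1. I will alternate six tet operators with five Nb.BsmI sites, all nicking one strand, in a 23 bp repeat.
2. I will nick in vitro and gel-purify the nicked circles to remove the enzyme.
3. I will prebind Tet repressor for an hour and include it in the replication extract, where it inhibits resealing but lets forks pass. Omitting it provides the no-collapse control for each treatment.
4. From early undigested samples, I will calculate collapse as f = 2L/(L + C), using the linear and circular monomer signals. If L is obscured, f = 2(1 − C/C₀) works, with C₀ the control's maximum circular signal. Fast repair makes collapse look lower.
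5. At two hours, I will extract with phenol–chloroform, since columns lose large repair products.
6. After digestion, I will normalize the nick-spanning fragment to a control fragment and then to the no-collapse reaction. Slightly shorter bands count, because repair often deletes repeats.
7. I will compare that signal with 1 − f/2, adjusted for replication efficiency.

Vehicle should give nearly complete collapse and roughly control-level synthesis. Once it does, I can rank compounds by how far each pushes synthesis toward its own baseline. That ranking will describe completion and say nothing about accuracy.

If Cas9 has to stay, I will use one target, add the complex for the last ten minutes of licensing, include a nuclease-dead control and plan about six replicates. Obstruction by Cas9 is unproven, but running vehicle on the old and new substrates will show whether my inherited design was limiting.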